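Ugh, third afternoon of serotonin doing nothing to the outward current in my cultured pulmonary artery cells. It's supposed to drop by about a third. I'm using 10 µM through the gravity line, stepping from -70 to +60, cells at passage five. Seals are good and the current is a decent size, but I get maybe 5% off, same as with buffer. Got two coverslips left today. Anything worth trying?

Yes, spend one coverslip finding out whether the current serotonin inhibits is still there. My best bet is passage five, since cultured pulmonary artery myocytes tend to lose Kv channels such as Kv1.5, and 5-HT2A signaling can fade too. A decent current at +60 could be mostly BK.

On the first coverslip, add 1 µM paxilline or 100 nM iberiotoxin to remove BK (1 mM TEA will do). Step from -70 to 0 or +20 mV for 300 ms every 15 seconds. Once the baseline settles, apply freshly made 10 µM serotonin for five minutes, then 5 mM 4-AP, with the pH readjusted to 7.4. The result tells you what to do next:

- If 4-AP blocks little, there is little target current left. Use the last coverslip to confirm that, then move to earlier cells.
- If serotonin now works, either BK was masking the effect or your old solution had oxidized. Repeat it the same way, keeping the serotonin out of the light.
- If 4-AP works but serotonin doesn't, suspect signaling lost to whole-cell dialysis, or missing receptors. Try the last coverslip in perforated patch with about 200 µg/mL amphotericin B, at 32 to 35 °C if possible. Without amphotericin, include 5 mM MgATP and 0.3 mM GTP, cut EGTA to 0.1 mM, and apply serotonin within a few minutes of break-in.

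Before either goes in, run dye through the serotonin line to check that it reaches the cell position and how long it takes. Make your first cell on each coverslip count, because bath serotonin can desensitize the rest.

If both fail, I wouldn't give this batch a fourth afternoon. Use freshly dissociated cells or passage one to two, preferably from small intrapulmonary arteries, where Kv current is more prominent. If you're stuck with these cultures, 24 to 48 hours without serum may help, as serum promotes dedifferentiation and contains serotonin itself.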